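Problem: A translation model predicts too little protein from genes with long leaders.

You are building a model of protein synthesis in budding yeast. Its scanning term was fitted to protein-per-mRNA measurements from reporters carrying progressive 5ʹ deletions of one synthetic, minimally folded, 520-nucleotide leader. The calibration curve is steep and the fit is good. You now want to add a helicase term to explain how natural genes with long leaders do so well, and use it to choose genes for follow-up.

Check the calibration before adding the term. Minimizing folding can load a leader with short cytosine-rich motifs reported to repress initiation. Their number rises with length, so your scanning parameter may have absorbed their effect, along with recruitment differences from the changing cap end. A helicase term would then be compensating for an artifact.

Count known repressive motifs in each calibration leader. If they accumulate, rebuild without them or upstream start codons, checking junctions too. Banning adjacent cytosines is an untested fallback that removes both implicated motifs. In either case, keep the first 45 or so nucleotides and the start context identical, vary only the middle, and verify low pairing within each complete mRNA. Confirm transcript starts, remeasure protein per mRNA and refit.

Anticipate roughly a twofold loss from 50 to 500 nucleotides. If yours is far larger, replace suspect segments at constant length and see whether output recovers. The benchmark has narrow support and may not extend to structured natural leaders, so test a few of those directly before ranking genes.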